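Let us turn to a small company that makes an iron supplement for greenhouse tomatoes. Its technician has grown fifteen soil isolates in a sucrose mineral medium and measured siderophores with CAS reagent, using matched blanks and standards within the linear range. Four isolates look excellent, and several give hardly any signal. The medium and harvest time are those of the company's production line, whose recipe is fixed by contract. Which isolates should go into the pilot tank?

Rank them on the sucrose results already in hand. Work out (blank − sample)/blank, read the concentration from the standard curve, correct for dilution, and advance the leaders, counting near neighbors as tied.

When would you need more media? You would need them if you were asking about each organism's general ability, because one carbon source can hide an excellent producer. Here, though, the contract fixes the recipe, and the technician used it. An isolate that shines only on succinate would still disappoint in this tank, so the ordinary ranking answers the company's question.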